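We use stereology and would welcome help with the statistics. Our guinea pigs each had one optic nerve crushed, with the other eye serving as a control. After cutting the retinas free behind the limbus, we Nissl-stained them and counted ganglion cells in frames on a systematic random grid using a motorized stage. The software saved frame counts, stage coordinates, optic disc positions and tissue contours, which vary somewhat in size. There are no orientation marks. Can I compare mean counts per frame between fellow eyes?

Restrict the frames first. Your grid faithfully samples whatever survived dissection, and injured retinas may have lost more of their cell-poor rim. That would raise their mean per frame and lower their estimated totals.

Convert stage coordinates to distances from the optic disc, and use the contours to find the largest radius every retina retains. For frames on tissue inside it, divide summed counts by summed frame area, then compare fellow eyes as pairs. Report the unrestricted result too, since a difference that shrinks on restriction suggests unequal coverage. The restricted estimate describes only that central zone.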